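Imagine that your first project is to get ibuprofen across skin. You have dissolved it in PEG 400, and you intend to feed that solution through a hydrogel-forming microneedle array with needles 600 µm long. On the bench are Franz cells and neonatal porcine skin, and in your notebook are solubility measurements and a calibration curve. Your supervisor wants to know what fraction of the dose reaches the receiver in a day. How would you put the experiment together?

Start by asking where the water comes from. These needles conduct drug only once they swell, and PEG 400 barely swells them at all. Their water comes from the skin. If they slip out early, the route never opens.

You might think of standing a little weighted basket on the array so that the solution can run through. But a loose basket can let the needles come out, and you get empty receivers that say nothing about ibuprofen. An adhesive border holds better, at the price of covering some of the backing.

So let the cell's own clamp do the holding, through a rigid open grid. Attach skin about 350 µm thick beneath a steel spacer ring 0.5 mm thick. That ring will surround the array and leave it room to swell. Rest the skin on dental wax and press the array in for 30 seconds, with a flat syringe plunger if your thumb won't fit. Lay a steel grid over both ring and array. A disc 28 mm across and 0.5 mm thick, with about 60 mm² open in the middle, will do. Put the donor chamber on top and clamp the entire stack to the receiver. Only now do you add about 1 mL of solution and seal the donor.

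Your receiver fluid needs enough co-solvent for sink conditions, so choose the level from your solubility figures. Take a sample by 15 minutes, since the lag can be tiny. The solution also touches the surrounding skin, so run cells without needles to measure that contribution.

Afterwards, open every cell. You want swollen, embedded needles and a complete pattern of holes with methylene blue. An imprint, unswollen needles and no drug mean that retention failed.

The evidence behind these dimensions is limited to one hydrogel on piglet skin, so try the spacer with your own backing first.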